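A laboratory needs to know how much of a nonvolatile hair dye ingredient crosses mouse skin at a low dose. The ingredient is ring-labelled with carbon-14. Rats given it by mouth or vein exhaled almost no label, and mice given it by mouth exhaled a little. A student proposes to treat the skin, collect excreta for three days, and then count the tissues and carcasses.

**1. The usual approach sums excreta and body residues. What is its flaw?**

It misses absorbed label exhaled as CO₂, potentially around a quarter of uptake, although evidence for that size is thin.

**2. Don't the earlier data limit the loss?**

No. Mice may metabolize even ring-labelled compounds differently from rats, and oral results cannot cap dermal losses.

**3. What should the student do?**

Use sealed, flow-through chambers for all three days. Draw outgoing air through two isopropanol traps, then two 1 N sodium hydroxide traps, all iced, and add their label to the absorbed total.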